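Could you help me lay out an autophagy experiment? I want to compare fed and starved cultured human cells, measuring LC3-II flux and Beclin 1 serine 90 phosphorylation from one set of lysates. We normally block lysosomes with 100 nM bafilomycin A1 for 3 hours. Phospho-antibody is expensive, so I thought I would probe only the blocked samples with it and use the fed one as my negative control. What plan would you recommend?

Spend the antibody on the unblocked samples first. Your usual bafilomycin treatment causes S90 phosphorylation in fed cells, both on endogenous Beclin 1 in HeLa and on Flag-Beclin 1 in MCF7 and U2OS. The proposed negative control would be positive in those systems, and starvation could seem weaker than it is. If you use another line, start with the same design and let step 5 show whether it behaves similarly.

1. Prepare matched cultures in four conditions: complete medium plus vehicle, complete medium plus bafilomycin, HBSS plus vehicle and HBSS plus bafilomycin.
2. Harvest all four after 3 hours into cold buffer containing phosphatase inhibitors. Probe for phospho-S90, total Beclin 1, LC3 and a loading control.
3. For signaling, calculate phospho-S90 divided by total Beclin 1, and compare HBSS plus vehicle with complete medium plus vehicle. This is the step that protects your conclusion.
4. For flux, normalize LC3-II to the loading control and subtract the vehicle value from the bafilomycin value within each medium.
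5. To size the drug effect, set the phosphorylation ratio of the fed, treated sample beside those of the two vehicle samples.
6. In a separate control, give fed cells 5 mM N-acetylcysteine for 1 hour, then culture them with and without bafilomycin. This prevents the drug-induced band in HeLa cells, where it requires reactive oxygen species, and is the first thing to try elsewhere. Leave the scavenger out of the main cultures, because its effects on flux and starvation signaling remain unresolved.

A shorter exposure, lower dose or different lysosomal inhibitor has not been shown to avoid the problem. Keep your standard treatment for LC3-II turnover, repeat the four conditions in independent experiments, and base every claim about starvation at S90 on the vehicle cultures.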